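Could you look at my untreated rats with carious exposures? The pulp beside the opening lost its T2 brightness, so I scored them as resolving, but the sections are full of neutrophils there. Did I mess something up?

Your sections are probably right, and it's the "resolving" score that needs changing. Untreated exposures rarely heal, and a T2-dark zone beside one suggests severe inflammation. The likely reason is less free water, as packed cells, thick pus or necrosis replace watery edema.

Look on H&E for ghost cells, nuclear debris and lost odontoblasts. Brighter pulp deeper in would also fit an advancing front, though brightness confined to a horn is normal in young rats.

If the dark zone doesn't line up with the infiltrate or necrosis, air or debris in the cavity may be causing signal dropout, or the slice may be averaging pulp with dentin. Dropout grows on gradient echo, while averaging improves with thinner slices.

Relabel these as "signal loss beside exposure," let histology decide the grade, and recheck anything else scored as resolving. Next time, add T1 scans before and after gadolinium if you can, since dead pulp won't enhance.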